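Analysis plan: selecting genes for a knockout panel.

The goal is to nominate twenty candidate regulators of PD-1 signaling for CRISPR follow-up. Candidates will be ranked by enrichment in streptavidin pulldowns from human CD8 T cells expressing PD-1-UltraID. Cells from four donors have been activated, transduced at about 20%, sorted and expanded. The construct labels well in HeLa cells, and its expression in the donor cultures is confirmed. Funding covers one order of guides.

The natural first choice is to reuse the HeLa pulse of 50 µM biotin for 10 minutes. In expanded primary T cells this may label nothing detectable, so the guides would be chosen from bead contaminants and noise. We will therefore proceed as follows.

1. Labeling will start at 500 µM aqueous biotin for 16 hours at 37°C, in normal biotin-containing medium.

2. Because support for these values is limited, a pilot will cross 50 and 500 µM with 2 and 16 hours. Bait, GFP-UltraID and untransduced cultures will be matched for activation, each with a sample given no extra biotin.

3. We will adopt the smallest exposure whose blot clearly exceeds that sample and differs from GFP-UltraID, without altering viability, CD69 or cytokines. No ranking will occur until this is achieved.

4. Cells will be washed thoroughly before lysis so that free biotin cannot occupy the beads.

5. Proteins will be ranked against GFP-UltraID, with total lysates measured alongside. Guides will be ordered only after known partners appear and candidates recur in a second screen.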